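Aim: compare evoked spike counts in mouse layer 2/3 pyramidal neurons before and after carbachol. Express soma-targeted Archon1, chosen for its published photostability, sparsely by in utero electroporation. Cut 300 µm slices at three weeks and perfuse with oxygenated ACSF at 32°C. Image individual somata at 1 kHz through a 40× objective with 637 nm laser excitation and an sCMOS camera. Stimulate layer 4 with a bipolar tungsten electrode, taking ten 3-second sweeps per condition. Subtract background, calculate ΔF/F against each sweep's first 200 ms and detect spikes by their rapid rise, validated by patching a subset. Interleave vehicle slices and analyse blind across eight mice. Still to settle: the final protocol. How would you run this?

Let's start with what could change a spike count between the two periods, apart from carbachol. Bleaching is the obvious candidate, because the drug always comes second and dimmer spikes are easier to miss. However, ten 3-second sweeps per condition add up to only a minute of recording per cell, which is modest for Archon1. The bright red excitation could also warm or stress the tissue, but the sweeps are short, and the interleaved vehicle slices should reveal drift from light, repeated stimulation or slice ageing.

Then we have the baseline. Carbachol can depolarise these neurons, so the first 200 ms of a sweep may represent a different voltage after treatment. Normalising each sweep hides that shift, which would matter if we wanted resting potential. For counting spikes, it should rescale the signal only slightly, and detection by rapid rise separates action potentials from slower depolarisations.

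Could we miss spikes at 1 kHz? At 32°C, pyramidal action potentials last roughly one to two milliseconds, so their sampled heights will vary, and smaller spikes late in a burst are the most vulnerable. Archon1 is fast enough to follow them, though, and the patched subset directly tests our detection. Sparse, soma-targeted expression limits contamination from neighbouring cells, while the electrical stimulus produces no direct artefact in the camera signal.

Finally, carbachol can reduce transmitter release from the stimulated fibres while making the recorded cell more excitable. Counts could therefore move either way. Both actions belong to the evoked response we set out to measure, so we would read the result as a net effect on the circuit.

I would go ahead as planned. I am fairly confident that the remaining risks of drift and missed spikes are small and are covered by the vehicle slices and patch validation.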